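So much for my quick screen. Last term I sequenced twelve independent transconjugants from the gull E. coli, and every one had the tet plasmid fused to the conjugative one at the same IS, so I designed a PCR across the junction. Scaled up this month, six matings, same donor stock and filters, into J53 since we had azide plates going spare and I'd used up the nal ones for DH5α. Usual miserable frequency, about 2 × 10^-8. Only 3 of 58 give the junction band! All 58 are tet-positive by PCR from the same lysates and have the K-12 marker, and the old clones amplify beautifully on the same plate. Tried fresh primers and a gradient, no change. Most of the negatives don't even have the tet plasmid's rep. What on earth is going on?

My best bet is the change of recipient. With transfer this rare, you're selecting rearrangements, and the recipient can determine which you recover, even at an unchanged frequency. J53 is recombination proficient and could break up a cointegrate that DH5α preserves, but even two recA strains can yield different products.

There are three outcomes to consider:

1. The tet gene moved separately, by transposing onto the conjugative plasmid or into the chromosome, which fits your rep-negative majority. If the donor has a chromosomal copy, J53 could also inherit that by recombination after chromosome mobilisation.

2. The plasmids fused, and tet stayed while the rest looped out and was lost. This also fits, but needs suitably placed repeats. Check your twelve assemblies for same-orientation IS copies bracketing rep and a primer site, but not tet.

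3. The cointegrate resolved into two plasmids, which would explain the junction-negative clones that retain rep.

Recipient effects don't hold for every donor, so test yours. Split each of four independent donor cultures among DH5α, J53 and HB101, using streptomycin for HB101 if your donor is sensitive. Type 20 to 30 colonies per recipient, spread across matings, for the junction, tet and both reps. Include unmated recipients on the plates and in the PCR to confirm that the stocks are tet-negative.

Meanwhile, get long reads from three rep-negative clones, one rep-positive clone lacking the junction, and the donor. That will show where tet sits and whether an IS remains at the old fusion site.

Then electroporate each plasmid type into DH5α and mate it with J53, selecting on tetracycline and azide, and with HB101. A big jump in frequency suggests that rearrangement limited the first round, while no transfer suggests it needs a helper. For the fusion, restreak and type about twenty of each. Junction loss only in J53 points to host-dependent breakdown. If it stays intact in both, separate movement of tet becomes likelier.

For the screen, keep at least two recipients and report them separately, since DH5α alone could hide other routes however many colonies you pick. Freeze the 58 now with minimal passaging, and don't treat either 3 of 58 or 12 of 12 as the fusion rate, because each only counts fusions recovered in that host, and your PCR misses fusions at other sites.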